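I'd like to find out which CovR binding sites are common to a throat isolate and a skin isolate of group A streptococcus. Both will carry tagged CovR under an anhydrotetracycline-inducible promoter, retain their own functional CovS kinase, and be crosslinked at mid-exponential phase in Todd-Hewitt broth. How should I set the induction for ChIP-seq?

Induction controls how much regulator a cell makes, while the cell's own signalling decides how much gets switched on. Whenever those are set separately, samples that look alike on a blot can behave quite differently.

For CovR the switch is phosphorylation, which can vary about fivefold between identically grown strains with working kinases. The less phosphorylated isolate may lose promoter peaks, while the other may lack sites favoured by low phosphorylation. At one dose, even with protein matched, you could call shared sites isolate-specific in both directions. Not every lab sees this, so check it in your pair.

Give both isolates a low and a high dose. Choose a low one that yields clean peaks or restores regulation, perhaps 50 ng/ml, and a high one near 200 ng/ml, confirming the rise by Western blot. The high dose may recover sites in one isolate while raising background in the other. Measure phosphorylation at both doses on Phos-tag gels, using cold, unboiled extracts and a heated control.

Run replicated ChIP-seq in parallel, with untagged and uninduced controls and identical thresholds. Call a site common if it passes in each isolate at either dose, and report the doses separately too. Instead of judging activity by peak number, compare each site's enrichment against the phosphorylation measurements, keeping promoter and non-promoter peaks apart.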